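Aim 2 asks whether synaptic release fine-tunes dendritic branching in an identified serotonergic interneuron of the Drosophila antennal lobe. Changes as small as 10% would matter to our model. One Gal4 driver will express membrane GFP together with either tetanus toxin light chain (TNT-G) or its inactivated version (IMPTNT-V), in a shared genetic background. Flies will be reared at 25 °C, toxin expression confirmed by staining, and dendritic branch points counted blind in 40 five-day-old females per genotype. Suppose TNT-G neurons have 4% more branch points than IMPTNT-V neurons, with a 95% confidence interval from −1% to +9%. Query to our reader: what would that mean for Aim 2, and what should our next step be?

The interval stops short of 10%, so imprecision isn't my main worry: taken at face value, it excludes a difference of the size the model cares about. Blind counting handles scorer bias, and sex, age, temperature and background are matched. The two transgenes may sit at different insertion sites, but an insertion effect would have to cancel a real effect rather neatly to produce this result. Both genotypes carry the same number of UAS constructs, so unequal GFP labelling through Gal4 dilution seems unlikely.

What do the two groups share? Both neurons have made a foreign toxin light chain for as long as the driver has been active, potentially throughout the remodelling of the arbor. The comparison treats IMPTNT-V as a normal neuron, yet nothing here tests that. A mutation that cripples a protease doesn't necessarily make it inert at sustained high expression. Residual cleavage or binding of synaptobrevin could impair release, or the protein burden could itself limit branching.

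A simple additive side effect would cancel, which is the point of this control. But partial interference with release, or a shared effect that saturates, would shrink the very contrast I need. Both arbors could lie 20% from normal and still differ by only 4%. When the threshold is as fine as 10%, even modest activity in the control matters, and counting more of the same flies cannot expose it.

Staining doesn't resolve this, since it shows only that protein is present. I'm less concerned that TNT-G simply fails, as it efficiently cleaves fly neuronal synaptobrevin, although my claim must be limited to release that depends on that protein. What I lack is a neuron expressing neither light chain.

The result fairly confidently excludes a 10% difference between these transgenes, but doesn't yet show that release is dispensable. There is an unproven risk that IMPTNT-V also alters branching and masks an effect. Keep Aim 2 open, and repeat the blind comparison alongside a toxin-free GFP control, matched for driver, background and UAS number. Conclude against meaningful fine-tuning only if both toxin groups fall within 10% of that baseline.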